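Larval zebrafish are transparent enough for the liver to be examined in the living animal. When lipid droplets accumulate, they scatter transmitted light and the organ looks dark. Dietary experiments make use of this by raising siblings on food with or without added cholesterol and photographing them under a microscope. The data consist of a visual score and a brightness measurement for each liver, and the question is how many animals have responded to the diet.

Reliable detection requires about two days without food. Although fasting might be expected to clear the liver, it deepens the opacity in these larvae. Examining them fed, or after just 24 hours, overlooks something like a quarter to a third of responders. By 48 hours almost all are visible. Raising the cholesterol dose does not achieve the same thing.

Supply 4% cholesterol by weight twice daily for about a week from day 5 or 6. After the last meal, transfer both diet groups to clean water and leave them unfed for 48 hours. Image them under anesthesia with constant lighting and camera settings. Supplement visual scoring with the ratio of mean liver gray value to that of adjacent muscle, in which lower values indicate greater opacity.

Controls must stay clear, as starvation can itself cause fat accumulation, and a lipid stain should confirm a sample. The best interval is not firmly established for every strain, so check individuals at 0, 24 and 48 hours. State the interval when reporting this fasting-associated steatosis, and do not assume it applies to adults.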